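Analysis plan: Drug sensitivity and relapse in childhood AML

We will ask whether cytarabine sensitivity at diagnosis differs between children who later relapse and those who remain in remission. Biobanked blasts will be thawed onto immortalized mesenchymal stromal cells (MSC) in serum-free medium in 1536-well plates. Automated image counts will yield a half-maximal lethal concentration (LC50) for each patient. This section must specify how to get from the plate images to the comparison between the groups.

The comparison depends chiefly on which LC50 values are admitted. Some thawed leukemia samples added in fresh medium detach the MSC layer, and strongly detached cultures give untrustworthy potencies. If such samples are commoner in one group, the comparison could be biased. Stroma-only controls remain intact and will not be used to rule this out.

1. A reviewer blinded to outcome will inspect the cocultures before dosing and at readout for holes and dense mixed clumps. Low MSC counts or scattered replicates will prompt a second look. Each thaw will be assessed separately, since one patient's aliquots can differ.
2. Runs with intact layers, expected to be the majority, will be fitted normally. Estimates from strongly detached runs will be withheld, however convincing the curve.
3. For repeats, separate MSC dishes at 70% confluence will be rinsed with PBS and incubated in AIM-V for three days. The medium will be collected, centrifuged, and used directly to suspend newly thawed blasts. Adding 5,000 cells in 2 µL to the 4 µL on the MSC will give one third conditioned medium.
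4. Part of the same aliquot will run in fresh medium on the same plate, with replicates and matching stroma-only additions. Images will be taken at 24 and 96 hours. Conditioning markedly reduces detachment but leaves occasional strong cases, so repeats must pass the same inspection.
5. Wherever both layers hold, we will compare survival and LC50 between media. We expect LC50 agreement comparable to that of independent repeats, and will confirm this before pooling.
6. Patients with no intact run will be recorded as missing. We will tabulate medium, detachment, and missing values by outcome group.

We will then average log LC50 across each patient's accepted runs and report the difference between the groups, with its confidence interval, using intact cocultures only.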